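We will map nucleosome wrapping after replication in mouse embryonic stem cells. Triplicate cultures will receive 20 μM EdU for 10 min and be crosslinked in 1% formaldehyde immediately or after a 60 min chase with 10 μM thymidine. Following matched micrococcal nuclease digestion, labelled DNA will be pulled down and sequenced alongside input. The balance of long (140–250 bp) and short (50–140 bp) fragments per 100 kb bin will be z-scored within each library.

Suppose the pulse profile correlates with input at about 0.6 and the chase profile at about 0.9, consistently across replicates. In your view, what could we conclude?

Let's begin with what we physically measure, which is the length of DNA protected from nuclease. Fully wrapped nucleosomes favour long fragments, while partly wrapped or incomplete particles favour short ones. Z-scoring removes each library's overall mean and spread, so we are comparing regional patterns. If replication left those patterns untouched, pulse and chase should resemble input about equally.

Could EdU itself create the difference? Its small ethynyl group sits in the major groove and might slightly affect wrapping or cleavage. But the thymidine chase does not remove incorporated EdU. Both pulldowns contain it and undergo the same click chemistry and capture, yet the chase reaches 0.9 against largely unlabelled input. To explain the gap, EdU would need a large, region-specific effect that disappears while the label remains. That is much less likely than chromatin maturation.

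Could the pulse simply be noisier? Both samples carry roughly the same ten minutes of synthesis, with a little extra incorporation as the chase takes hold, and unsynchronised cultures supply forks across the genome. Bins of 100 kb also pool many fragments. We would need much poorer pulse libraries to get 0.6 from noise alone, and that would be evident as poor agreement between our existing pulse replicates.

We should also ask what else gives short fragments. Assembly intermediates and other bound proteins can contribute near forks. Histone particles should supply most of the protection, but lengths alone cannot separate an unwrapped octamer from a partly assembled one.

We can conclude that newly replicated chromatin has a regional wrapping pattern, as measured by nuclease protection, that differs from bulk chromatin and largely returns to the bulk pattern within an hour. That conclusion applies at the 100 kb scale. These correlations do not tell us whether nascent nucleosomes are more or less wrapped overall, or how quickly recovery occurs within that hour.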